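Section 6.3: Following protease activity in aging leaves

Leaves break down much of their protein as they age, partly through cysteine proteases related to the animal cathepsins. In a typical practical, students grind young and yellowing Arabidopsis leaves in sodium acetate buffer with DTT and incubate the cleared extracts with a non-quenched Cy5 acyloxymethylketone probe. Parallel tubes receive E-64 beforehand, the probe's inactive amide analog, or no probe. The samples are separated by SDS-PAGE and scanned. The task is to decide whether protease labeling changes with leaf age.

Before interpreting such a gel, consider what else in the tube could hold the dye. When animal cells are labeled in serum, non-quenched probes of this family mark albumin without any warhead reaction, and the mark withstands electrophoresis. Active probe and amide control then share a strong band near 66 kDa, which is only weak with the quenched version. Leaves ground in acetate and DTT contain no serum albumin, so no such band is predicted and the conventional analysis is appropriate.

First inspect the probe-free lane, since plant pigments can fluoresce in the Cy5 channel, typically near the dye front. Next identify the bands that E-64 suppresses and the amide analog does not label. Measure each on an unsaturated image, subtract the adjacent background, and correct for the amount of extract loaded. Finally, divide the value for yellowing leaves by that for young leaves, and repeat with separate plants. A ratio consistently above one indicates more probe-reactive protease in the older tissue, and it needs no albumin correction.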